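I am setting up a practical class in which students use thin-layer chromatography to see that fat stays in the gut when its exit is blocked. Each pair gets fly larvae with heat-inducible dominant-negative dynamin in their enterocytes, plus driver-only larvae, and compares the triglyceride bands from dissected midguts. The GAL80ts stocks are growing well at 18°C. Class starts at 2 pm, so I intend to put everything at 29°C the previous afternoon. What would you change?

Shift both genotypes onto prewarmed food at about 8 am on the day, so that students dissect after roughly 6 hours. These guts fill with droplets in the first 3 to 6 hours, then lose much of that store by 24, possibly because absorption also breaks down. With your schedule, the blocked lane could look the same as the control or even fainter, teaching the opposite lesson. The band difference has not been quantified, so rehearse once with your larvae and food, checking siblings with Nile red. If loading is weak, try a shorter incubation first.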